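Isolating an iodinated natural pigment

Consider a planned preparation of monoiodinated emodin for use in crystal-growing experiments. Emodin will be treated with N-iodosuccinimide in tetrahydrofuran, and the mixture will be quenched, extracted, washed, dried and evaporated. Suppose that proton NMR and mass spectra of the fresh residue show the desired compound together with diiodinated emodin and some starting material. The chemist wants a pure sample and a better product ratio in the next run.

Separate the mixture now, and use its composition to adjust the next iodination. There is an emodin reaction for which this would be premature. In the worked-up crude from emodin and oleum, di- and trisulfonated products lose their extra sulfonic acid groups within about three hours in acetonitrile/hexane at room temperature, leaving one monosulfonic acid. Here, however, the reagent is N-iodosuccinimide, and the products have no sulfonic acid groups to lose. The ordinary procedure applies.

1. Assign the crude spectrum. Emodin has four aromatic protons, a ring-monoiodinated product has three, and a diiodinated product has two. A spectrum of the starting material in the same solvent helps to sort the signals.

2. Estimate the proportions. Choose a resolved signal for each compound, divide its integral by the number of protons it represents, and express each result as a fraction of their sum.

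3. Find an eluent by thin-layer chromatography. Run emodin beside the crude, and vary the solvent polarity until the spots are as well separated as possible.

4. Run a silica column with a modest load. Collect small fractions, because compounds differing by one halogen often elute close together. Combine the pure fractions, and recrystallize or rechromatograph the mixed ones. Save the recovered emodin.

5. Dry, weigh and identify the product. Replacing one hydrogen with iodine adds about 126 mass units. Establish the position of substitution by carbon and two-dimensional NMR.

6. Revise the reaction one variable at a time. If much diiodinated material forms, try less reagent, slower addition or a lower temperature. If starting material dominates, try a longer reaction or slightly more reagent.

Partial halogenation often gives a mixture even after such adjustments. Choose the conditions that provide the most easily isolated monoiodinated emodin, and take the purified material on to crystallization.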